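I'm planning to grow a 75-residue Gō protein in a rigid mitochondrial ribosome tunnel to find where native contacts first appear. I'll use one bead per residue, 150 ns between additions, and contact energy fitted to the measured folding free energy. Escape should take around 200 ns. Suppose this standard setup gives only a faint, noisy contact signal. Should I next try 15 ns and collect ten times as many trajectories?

Most people would blame weak contacts for a faint signal, but your fit to measured stability gives you no reason to strengthen them.

I would look instead at the proposal to deliver material faster into a channel that clears no faster. Anything that cannot move along before the next delivery is liable to become compressed. For you, that means residues arriving every 15 ns behind a chain that needs some 200 ns to leave. In a ribosome tunnel model, such haste can add native contacts, probably by crowding. The evidence is thin, and for your tunnel this is only a suspicion, but you might get a stronger signal and mistake it for the reward of better sampling.

The interval has to give the chain time to diffuse outward, even if the domain folds only once released. So first check 150 ns against 1,500 ns, with 30 to 50 independent runs each, comparing the mean native contact fraction and its uncertainty at every length. Accept 15 ns only if it also reproduces the converged profile. If it gives more contacts, pause growth at a fixed length, which should remove an excess due to crowding, and collect your extra trajectories at the slower, converged setting.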